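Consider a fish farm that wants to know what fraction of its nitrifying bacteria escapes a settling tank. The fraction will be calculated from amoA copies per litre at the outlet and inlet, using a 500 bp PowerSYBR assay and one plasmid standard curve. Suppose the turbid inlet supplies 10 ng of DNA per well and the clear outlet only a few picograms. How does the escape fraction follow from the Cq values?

First bring the wells' efficiencies together by putting carrier DNA in the shared master mix. The need follows from how Cq becomes a count.

In an idealized well, N starting copies reach a threshold amount T when T = N(1 + E)^Cq, where E is the efficiency. Calibration assumes the standards' efficiency, S, and returns T/(1 + S)^Cq. Therefore:

estimated copies / true copies = [(1 + E)/(1 + S)]^Cq.

With long amplicons in PowerSYBR, low total DNA lowers efficiency. Plasmid standards and outlet wells are both DNA-poor, whereas the inlet is DNA-rich. At the inlet, E exceeds S, so the count is inflated. This error does not cancel in outlet divided by inlet, and the escape fraction comes out too small. The standard-curve slope contains no information about the inlet's E.

Carrier raises efficiency in DNA-poor wells while barely changing rich ones, moving the bracketed ratio toward one and reducing the bias. Choose pUC19, make sure the primers do not match it, and run inlet, outlet, standards and blanks at 0.05 ng/µL final before taking the ratio.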